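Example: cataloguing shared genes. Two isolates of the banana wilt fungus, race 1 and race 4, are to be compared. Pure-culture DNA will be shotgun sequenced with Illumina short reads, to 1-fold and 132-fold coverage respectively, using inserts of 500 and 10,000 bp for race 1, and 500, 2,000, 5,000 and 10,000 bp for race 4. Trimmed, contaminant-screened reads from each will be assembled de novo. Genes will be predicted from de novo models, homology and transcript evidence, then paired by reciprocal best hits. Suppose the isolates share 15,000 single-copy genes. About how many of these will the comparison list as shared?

I can only list a gene as shared if it is recovered from both assemblies. Race 4, at 132-fold coverage with several insert sizes, should yield nearly all its single-copy genes. Race 1, at 1-fold, sets the limit.

With randomly placed reads, the fraction of bases never sequenced is e⁻¹, or about 37%. It is tempting to take the remaining 63% and predict about 9,500 genes, but that counts bases touched by a read, and I need assembled genes. Only about 26% of bases are read at least twice, and short-read assemblers commonly discard sequence seen once as probable error.

Even if I keep everything, continuity is poor. Assuming 100 bp reads and a required overlap of about 30 bp, each read has roughly a one-in-two chance of having no successor to extend it. Contigs would typically contain about two reads and span under 200 bp. A gene of 1,500 bp needs some fifteen or more consecutive joins, so almost none will be complete. The 10,000 bp inserts can link contigs but cannot supply the missing bases.

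Could annotation rescue this? Homology and transcript evidence can identify fragments, and a partial model can still win a reciprocal best hit. That could raise the count under permissive settings, but most fragments will fail ordinary contig length, gene model or alignment coverage filters.

I would therefore expect only a small fraction of the 15,000 to be listed: roughly hundreds or fewer with ordinary filters, perhaps a few thousand if short fragments are accepted, and almost none as complete genes. Thousands of shared genes would falsely appear specific to race 4. I would sequence race 1 to at least 30- to 50-fold before comparing. Mapping its existing reads onto race 4 would give provisional evidence of presence, but unreliable evidence of absence.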